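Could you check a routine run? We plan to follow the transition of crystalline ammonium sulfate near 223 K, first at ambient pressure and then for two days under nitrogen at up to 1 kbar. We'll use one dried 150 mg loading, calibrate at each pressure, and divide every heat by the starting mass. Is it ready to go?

Long contact with a concentrated medium gives me pause, because abundance magnifies slight interactions. Albumin at blood-like levels, for example, can inflate a protein's binding signal when it was meant only as background.

With pressure gases, the lasting trouble comes in porous solids. Nitrogen leaves the framework ZIF-4 with a shifted transition and much inactive mass, partly a dense polymorph, so that powder must be characterised afresh. The probable route is gas entering its cavities.

Ammonium sulfate is a compact ionic crystal with no pores to enter, so the nitrogen simply presses on it from outside. Go ahead with one loading, keep the initial scan as your baseline, and normalise by the starting mass.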